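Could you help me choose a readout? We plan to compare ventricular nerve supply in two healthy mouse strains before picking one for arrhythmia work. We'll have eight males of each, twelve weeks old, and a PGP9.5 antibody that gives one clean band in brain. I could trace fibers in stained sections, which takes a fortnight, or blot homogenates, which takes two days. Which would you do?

Your quicker option leaves a single protein to say which cells you're measuring. Markers earn their reputations in a few tissues, and elsewhere other cells may carry them and be counted too. In mouse tongue, for instance, certain dendritic cells bear the macrophage marker CD64, so effects of removing them can be wrongly attributed to macrophages.

Your extra population is heart muscle. A strain difference in myocyte expression would pass for a difference in nerves, while a real nerve difference would be muted. You could pick the wrong strain.

PGP9.5 is UCHL1, and cardiomyocytes supply roughly three-quarters of it in healthy mouse myocardium, though that estimate is thinly supported. However clean the band, it cannot measure innervation, so spend the fortnight. Co-stain PGP9.5 with cardiac troponin T, set thresholds against myocyte staining in each strain, and trace only fibers outside myocytes in matched regions. Compare fiber area per myocardial area, one mean per heart, and confirm with tyrosine hydroxylase staining.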